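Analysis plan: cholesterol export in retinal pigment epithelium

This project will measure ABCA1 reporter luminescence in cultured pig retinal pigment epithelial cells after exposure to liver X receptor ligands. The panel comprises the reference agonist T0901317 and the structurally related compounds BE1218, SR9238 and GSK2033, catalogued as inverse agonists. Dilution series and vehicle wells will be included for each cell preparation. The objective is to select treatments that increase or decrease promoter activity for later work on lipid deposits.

Treatment classes will be derived from these retinal cultures. Each ligand will be scored at its working concentration as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Scores above zero by more than replicate error will define inducers, and those similarly below zero will define suppressors. SRC1 coactivator recruitment to LXRβ will serve only as corroboration.

Catalogue descriptions and structural similarity will not determine membership, since they can combine opposing activities. In astrocytoma cells, BE1218 partly induces the reporter that SR9238 and GSK2033 repress. That pattern is provisional and requires checking in this tissue.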